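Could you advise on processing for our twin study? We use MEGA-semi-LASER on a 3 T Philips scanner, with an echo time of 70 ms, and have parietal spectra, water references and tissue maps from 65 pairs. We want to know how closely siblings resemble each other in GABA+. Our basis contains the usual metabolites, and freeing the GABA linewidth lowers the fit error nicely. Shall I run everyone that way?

First see what the extra width covers. Without a macromolecule component, GABA can expand over both co-edited macromolecules and unrelated signal at 3.2 ppm, lowering fit error while obscuring the individual differences you need.

Run both settings and overlay each average GABA curve on the data. If the free version spans 3.2 ppm, keep the constraint and accept the leftover peaks. Then compare rank correlations with grey matter fraction, using water-referenced values without tissue correction and bootstrapping whole pairs. Distrust a clearly weaker positive relationship. Evidence for your sequence is thin, so your own plots matter most.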